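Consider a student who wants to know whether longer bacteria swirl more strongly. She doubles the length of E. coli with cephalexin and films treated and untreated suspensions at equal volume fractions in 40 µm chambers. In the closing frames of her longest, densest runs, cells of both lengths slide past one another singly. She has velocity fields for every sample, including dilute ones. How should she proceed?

She can compare them directly. Cephalexin elongation can make E. coli clump through the adhesin Antigen 43, and when it does, you need a validated flu deletion to separate shape from stickiness. But recall those closing frames. Both cultures remained dispersed where they had the most opportunity to stick, so a mutant is unnecessary.

She should calculate each flow's normalized energy spectrum, locate the peak that appears at high density, and subtract the dilute value at that wavenumber. Plotting this amplitude against volume fraction for each length answers her question.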